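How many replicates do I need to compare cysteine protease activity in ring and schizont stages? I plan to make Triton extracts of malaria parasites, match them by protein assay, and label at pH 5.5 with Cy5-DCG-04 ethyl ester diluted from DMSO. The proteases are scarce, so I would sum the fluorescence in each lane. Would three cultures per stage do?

Best answer: Most people would worry that schizonts contain more material, but your protein matching covers that. I would look instead at using a cell-entry form of a reagent with no intact cells. Such forms rely on cellular enzymes to finish them, and an extract may do that poorly. Your ester can label many unrelated proteins, probably because it lacks the carboxylate that guides the acid into the active site. Lane totals would then overstate protease activity, and replicates would faithfully repeat the error.

Hydrolyse the probe to its free acid before estimating your variance. Just before use, mix 1 µl of 1 mM stock, 8 µl water and 1 µl of 100 mM NaOH, leave for one hour, and label at 1 µM. Pilot both forms, with and without 10 µM E-64 pretreatment. The acid should keep the competed bands and weaken the others. Then run three cultures per stage, quantify only competed bands, and let their scatter decide whether you need more.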